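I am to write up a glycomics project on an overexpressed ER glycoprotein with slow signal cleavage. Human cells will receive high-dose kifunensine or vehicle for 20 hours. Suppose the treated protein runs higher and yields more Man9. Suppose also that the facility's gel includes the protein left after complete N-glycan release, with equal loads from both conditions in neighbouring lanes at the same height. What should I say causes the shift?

A hasty write-up could get this wrong by proposing a second modification just because the conditions look suggestive. Long, high-dose kifunensine can leave an overexpressed protein with slow signal cleavage running high after N-glycan removal, as it does tagged EDEM1 in a human cell line. But the mark of that problem is a gap between the deglycosylated samples.

In my case those samples would already be on the gel, and they would be level. They are adjacent, equally loaded and fully stripped of N-glycans, which is the comparison I would otherwise set up with PNGase F. The Man9 increase by itself would only tell me that mannose was retained. The closing of the gap is what tells me that the glycans account for the mobility difference.

That leaves no residual shift to explain, and no reason to book carbonate extraction or N-terminal mass spectrometry. I'll show the facility's lanes beside the glycan profile, attribute the shift to N-glycans retaining mannose, and stop there.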